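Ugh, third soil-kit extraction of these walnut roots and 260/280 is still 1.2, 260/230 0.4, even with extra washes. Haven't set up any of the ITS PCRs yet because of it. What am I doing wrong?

Probably nothing, and I'd set up the PCRs now. Soil-kit root extracts with ratios like yours can amplify well, because compounds that absorb UV don't necessarily inhibit the polymerase once diluted, and a multicopy target like ITS needs little template. Walnut roots are rich in phenolics that absorb at 230 and 280 nm, and leftover guanidine from the kit also lowers 260/230. If the yield is below about 10 to 20 ng/µL, the ratios are unreliable anyway. A fourth identical extraction is unlikely to change them.

Take three or four extracts and run 1 µL neat, at 1:10 and at 1:100 in 25 µL reactions, with 0.4 µg/µL BSA and 35 cycles. Include a water blank, a positive control, and a tube for each extract containing both neat sample and positive control DNA. Assuming you're after fungi, ITS1F/ITS4 at 55 °C is a good start because it largely avoids walnut DNA.

The gel will tell you what to do next:

- If you get bands at any dilution and the blank is clean, use the one that works most consistently and carry on. Several bands are normal, since roots host several fungi. Quantitative PCR or community sequencing would need its own checks.
- If the samples fail and the spiked tubes fail too, while the control works, you have inhibition. Pass the existing extracts through a PVPP spin column or a commercial inhibitor removal column, or try an inhibitor-tolerant polymerase.
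- If the spiked tubes work but the samples don't, there is probably too little DNA. Check with a Qubit if you can, since phenolics inflate absorbance readings, try more template, and grind harder next time, ideally in liquid nitrogen, because soil kit beads often leave roots largely intact.
- If the positive control fails on its own, sort out the PCR before judging the extracts.

Only re-extract if those fixes fail. In that case, use less tissue, around 30 to 50 mg of fresh fine roots, and try predigesting with proteinase K and mercaptoethanol before the kit, which can improve purity, though not necessarily detection. Another option is CTAB with 2% PVP and fresh mercaptoethanol, followed by chloroform and a column cleanup. Test it by PCR on a few samples first, since CTAB extracts can fail despite better ratios. Keep the roots frozen until they hit the buffer, because browning means phenolics are oxidising and can bind the DNA for good.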